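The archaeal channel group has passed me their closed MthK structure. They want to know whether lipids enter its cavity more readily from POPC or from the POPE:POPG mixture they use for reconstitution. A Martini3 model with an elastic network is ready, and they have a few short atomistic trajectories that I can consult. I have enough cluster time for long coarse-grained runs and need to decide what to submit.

The decision that matters most is whether the cavity holds water. A pore that dries atomistically can stay wet in Martini3, perhaps because the network blocks the necessary rearrangements. Hydration can govern both the amount of lipid entering and whether composition matters, so a plain comparison could describe the wrong state. I will inspect the atomistic runs first. Unless closed MthK is known to stay hydrated, my plan is as follows.

1. I will prepare each membrane with a wet pore and a dry pore, matching all other settings.

2. In the dry systems I will remove cavity water and apply V = ½k(R − r)² to water alone for r < R, with zero beyond. Here r is measured from the centre of a ring of pore-lining backbone beads. The BK radius of 1.1 nm is my first guess, and short runs will tune R and k until nothing but the cavity dries.

3. In GROMACS I will use a spherical flat-bottomed restraint with a negative radius, placing every water's reference coordinates at that centre. The sphere cannot track the protein, so both conditions need backbone restraints of about 1 kJ/mol/nm² and an alignment check.

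4. I will collect tens of microseconds per condition, taking errors from independently built replicas.

5. I will count water, headgroup beads, tail beads and distinct lipids. I will adapt the BK cylinder, which has a 1 nm radius and runs 2 nm toward the cytoplasm from the innermost filter residue.

6. Multiplying beads by about four will give waters or lipid heavy atoms to compare with the atomistic runs. A few wet headgroups will not count as block.

7. I will give separate composition differences for the two conditions, provisionally calling wet intermediate and dry closed. Any claim about charge needs pure POPE too.

The precedent is BK alone, so my own water counts are essential. Imposed drying reveals neither how often MthK dewets nor how it rearranges.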